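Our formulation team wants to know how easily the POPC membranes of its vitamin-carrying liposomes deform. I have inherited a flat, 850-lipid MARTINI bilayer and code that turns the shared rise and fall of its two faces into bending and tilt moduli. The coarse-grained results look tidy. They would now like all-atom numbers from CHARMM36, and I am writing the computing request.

I cannot assume this box transfers. In DPPC, the wavevector qd where leaflets decouple is about a quarter lower in CHARMM36 than in MARTINI, demanding nearly twice the lipids. That may not carry over exactly to POPC, so I must check. I will start near 1,800 lipids, sample generously, and fit the cross-spectrum of leaflet heights with qd and both moduli free. If fewer than four distinct wavevector magnitudes lie below 0.9qd, I will widen the patch, because running longer cannot create them.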